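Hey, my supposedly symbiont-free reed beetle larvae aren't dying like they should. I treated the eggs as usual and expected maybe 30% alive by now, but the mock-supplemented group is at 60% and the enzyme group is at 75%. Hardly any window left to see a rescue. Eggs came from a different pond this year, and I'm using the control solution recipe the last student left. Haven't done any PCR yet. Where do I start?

Start with PCR, because my best bet is that the symbionts weren't fully cleared. Test about ten mock larvae individually, with untreated larvae as positives, an extraction blank and a host gene to check the DNA. Use qPCR if available, since clearance may be partial. Eggs from the new pond could carry more bacteria or have a thicker protective coating. If they are positive, make fresh treatment solution, compare a few exposure times for clearance and hatching, and keep treated eggs away from untreated material.

While that runs, read the inherited recipe. It should match the enzyme's buffer, and any sugar, amino acids, yeast extract or protein could be feeding your controls. If it uses heated enzyme, assay for surviving activity. Even a little BSA or fully inactive enzyme may partly rescue larvae that struggle to open plant cell walls, because the added protein is freely accessible. To see whether yours respond this way, compare the recipe with plain buffer and with BSA at the enzyme's protein dose on the next hatch. If protein helps, keep these controls and use more larvae to detect the smaller gap.

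If both check out, the new population may be better provisioned, or even a different species. Confirm the identification and compare ponds side by side if you can.

Keep scoring this round, because deaths may just be delayed, and record size and stage, which may show rescue better. Save each larva in ethanol so you can match its outcome to symbiont status. Next time, split each clutch across treatments and include untreated eggs to show the best survival you can expect.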